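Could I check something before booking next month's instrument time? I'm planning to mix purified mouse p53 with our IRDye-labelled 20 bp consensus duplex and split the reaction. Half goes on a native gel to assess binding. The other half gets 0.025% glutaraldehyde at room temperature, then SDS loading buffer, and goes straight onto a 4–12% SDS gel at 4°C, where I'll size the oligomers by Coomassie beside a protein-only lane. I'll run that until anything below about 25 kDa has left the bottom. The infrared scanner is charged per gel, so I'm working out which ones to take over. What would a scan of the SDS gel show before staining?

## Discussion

What can the scanner see before staining? It sees essentially just the dye on the DNA. A free 20 bp duplex is about 13 kDa and highly charged, so it should run near the front and leave your gel. Any remaining bands would be DNA held back by something larger.

Would glutaraldehyde attach it to p53? Probably not efficiently. It reacts mainly with lysines, and the amino groups of paired bases are poor targets. That suggests a blank scan, provided SDS releases all the bound DNA.

Can I assume that release? It would be reasonable for untreated, boiled p53. Your sample is crosslinked while bound, has no heating step, and runs cold. Four core domains sit together on the response element, and are also joined through the tetramerisation domains. Crosslinks within and between subunits could brace that assembly against unfolding. SDS does not itself melt the duplex. Some DNA could therefore stay caught in the tetramer without any covalent bond to it.

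Does that affect the comparison with protein alone? It could. I would be tempted to read any difference between those lanes as a change in oligomer number. But one lane may contain retained DNA and a more compact protein, both of which alter mobility. Coomassie cannot distinguish these explanations, and the native gel cannot tell you what survives SDS.

Could you decide after staining? That would be awkward, because Coomassie fluoresces strongly in the 700 nm channel.

My expectation is no free probe, but some labelled DNA at the crosslinked tetramer position and possibly above it. I am only moderately confident, and the retained fraction could be small, so I would not use it to measure binding. Book scans for both gels, and scan the SDS gel before you stain it.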